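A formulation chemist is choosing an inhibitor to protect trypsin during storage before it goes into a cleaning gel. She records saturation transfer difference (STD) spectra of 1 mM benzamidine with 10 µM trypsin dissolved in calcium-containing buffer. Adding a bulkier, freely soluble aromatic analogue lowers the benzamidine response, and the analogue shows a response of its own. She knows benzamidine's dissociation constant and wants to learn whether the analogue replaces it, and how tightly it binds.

The calculation follows from how the signal arises.

1. Irradiation saturates the receptor, which passes saturation to bound ligand. Released ligand carries it into solution. With reference intensity I₀ and saturated intensity Isat, the measured effect is STD = (I₀ − Isat)/I₀.

2. The effect depends on the number of sites, their occupancy, the exchange rate and the free pool. In a small-molecule gel, an additive can change all four by joining the fibres, so dissolved concentrations and solid-state spectra are needed to interpret a decrease. Here the receptor is dissolved trypsin, with one primary pocket per molecule. The site count is fixed and nearly all benzamidine is free, so ordinary competition analysis applies.

3. Relaxation and rebinding distort long saturation times. She should therefore record several times, fit STD(t) = STDmax[1 − exp(−kt)], and use the initial slope, s = STDmax × k. At constant enzyme and benzamidine concentrations, s is approximately proportional to benzamidine's occupancy.

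4. For benzamidine at concentration L with dissociation constant Kd, mass action gives an occupancy of L/(L + Kd). Call the corresponding slope s₀.

5. A competitor at concentration C with dissociation constant Ki takes up some empty enzyme. Benzamidine's occupancy becomes L/[L + Kd(1 + C/Ki)].

6. Dividing the second occupancy by the first gives s/s₀ = (L + Kd)/[L + Kd(1 + C/Ki)].

7. The slope halves at a competitor concentration C₅₀ for which Kd × C₅₀/Ki = L + Kd. Rearranging gives Ki = C₅₀/(1 + L/Kd). Total concentrations can replace free ones provided both ligands greatly exceed the enzyme.

She should now titrate the analogue at constant pH and temperature, using fresh enzyme and an enzyme-free blank to exclude direct irradiation. If the slopes follow the curve in step 6, she can report competitive displacement and estimate Ki from step 7.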